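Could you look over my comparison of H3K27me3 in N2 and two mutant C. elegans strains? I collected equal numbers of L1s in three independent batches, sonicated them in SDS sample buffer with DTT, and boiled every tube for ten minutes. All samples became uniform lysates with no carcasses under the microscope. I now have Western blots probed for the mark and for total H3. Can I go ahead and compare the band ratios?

Yes, go ahead, and keep the same preparation for all strains. Subtract background, confirm that both signals are in the linear range, divide H3K27me3 by total H3, and compare genotypes using the independent batches as replicates. Timing needs adjusting tube by tube when pronase is used to partly open L1s for staining, because a slowly digesting strain can keep antibody out and appear negative. Your larvae were completely lysed, and the antibodies met their targets on a membrane. No cuticle remained to restrict access, so your shared ten-minute boil is appropriate.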